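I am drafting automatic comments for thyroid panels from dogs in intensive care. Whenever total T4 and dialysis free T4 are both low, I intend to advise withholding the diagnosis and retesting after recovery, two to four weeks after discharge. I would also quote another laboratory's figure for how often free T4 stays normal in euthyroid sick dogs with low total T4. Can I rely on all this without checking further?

Yes, you can rely on withholding the diagnosis. Both values can be low in acutely ill dogs without hypothyroidism, and retesting after recovery guards against unnecessary lifelong medication. Your interval is workable, although nobody has shown it to be the best, and it applies only when the illness resolves.

The borrowed percentage does need checking, because another laboratory's performance may be far from yours. You have chosen the right subgroup, as adding dogs with normal total T4 would make the assay look better than it is here. Now gather admission results from roughly 20 of your own patients with low total T4 that subsequently prove euthyroid. Invite dogs back whether their free T4 was normal or low.

If nearly all were normal, your comments can recommend free T4 during illness, with low results repeated. If many were low, recommend waiting where possible.

Until then, print this: "Low free T4 during acute illness does not establish hypothyroidism. Across laboratories, reportedly about 40–97% of sick dogs with low total T4 considered euthyroid have normal free T4. Retest once recovered, two to four weeks after discharge."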